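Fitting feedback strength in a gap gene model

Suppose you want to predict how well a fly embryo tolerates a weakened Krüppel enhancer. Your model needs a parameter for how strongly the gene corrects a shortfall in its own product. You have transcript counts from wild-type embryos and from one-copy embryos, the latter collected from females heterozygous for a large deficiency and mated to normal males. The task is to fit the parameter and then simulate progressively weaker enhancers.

Most people would begin by tuning the feedback until the model reproduces the ratio between the two groups. That credits feedback with everything the mothers contributed. Losing a block of genes can change a female's eggs and lift transcription of a strictly zygotic gene. Incomplete buffering may then appear perfect, and the model will predict embryos that are too robust. Additional embryos only tighten the wrong fit.

Secure the input first.

1. Mate deficiency males to females of the genotype that produced the controls. Collect from the opposite cross in parallel.
2. For each cross, compute R as the one-copy mean over the two-copy mean. The share of lost expression restored is 2R − 1, so an error of 0.1 in R moves it by 20 percentage points.
3. Bootstrap embryos for intervals on both ratios and their difference.
4. Fit the model to the paternal-deficiency ratio, carry its interval through the simulations, and report any disagreement between crosses.

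Until then, label the predictions provisional. The effect is thinly documented, and another deficiency might lower expression or leave it alone, so no standard correction can replace these crosses.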